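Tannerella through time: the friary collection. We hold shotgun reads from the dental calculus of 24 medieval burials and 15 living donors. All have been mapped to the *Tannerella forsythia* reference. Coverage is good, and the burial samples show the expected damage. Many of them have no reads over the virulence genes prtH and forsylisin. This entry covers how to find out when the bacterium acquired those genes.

1. Assemble each sample de novo and bin it before interpreting any gaps. Ancient calculus often contains *Candidatus* Tannerella abscondita, a sister species without either gene. Its reads map to *T. forsythia*, so it passes for a less virulent ancestor.
2. Keep bins at least 50% complete and under 10% contaminated, since poorer ones are hard to place.
3. Add isolate genomes and ancient and modern bins from across the genus, then cluster at 95% average nucleotide identity with dRep. Confirm the clusters on marker gene trees. This is the decisive step, because coverage and damage cannot identify a species.
4. Map against representatives of all clusters together, so that reads can find their own species. Flag mixtures and keep one SNP alignment per species.
5. Check missing genes by read mapping, because forsylisin assembles inconsistently. Genes near 35% GC can escape both methods in ancient DNA.
6. Compare burials with living donors within each species. If the difference disappears, it reflected which species you sampled, and it provides no acquisition to date.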